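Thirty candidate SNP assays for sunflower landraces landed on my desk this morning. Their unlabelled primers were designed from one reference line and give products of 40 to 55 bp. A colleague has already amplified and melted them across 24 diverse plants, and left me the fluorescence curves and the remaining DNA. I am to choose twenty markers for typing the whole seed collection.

A heterozygote's melting curve reflects the ratio of alleles after PCR, which need not be the ratio in the plant. With allele fraction p, heteroduplexes make up 2p(1-p), so a 90:10 product has only 18% instead of 50%. A landrace variant under a primer, even its 5' end, could skew the ratio and push the curve toward the perfectly matched homozygote.

Simply choosing the best-separated homozygotes would miss this. I will first align whatever landrace sequences exist against the full length of both primers. Then comes the main job, which is counting heterozygote shapes in the normalised and derivative plots. More than one earns a repeat run, with calls withheld.

For persistent cases, I will amplify about 500 bp from outside the assay and sequence an unusual heterozygote, a typical one and a homozygote. Any assay with a variable primer site gives way to one of my ten spares.

The case for 5' effects rests on little data, and a tidy plot could also conceal total dropout. My final twenty therefore get replicates and sequence checks of every curve group, including apparent homozygotes.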